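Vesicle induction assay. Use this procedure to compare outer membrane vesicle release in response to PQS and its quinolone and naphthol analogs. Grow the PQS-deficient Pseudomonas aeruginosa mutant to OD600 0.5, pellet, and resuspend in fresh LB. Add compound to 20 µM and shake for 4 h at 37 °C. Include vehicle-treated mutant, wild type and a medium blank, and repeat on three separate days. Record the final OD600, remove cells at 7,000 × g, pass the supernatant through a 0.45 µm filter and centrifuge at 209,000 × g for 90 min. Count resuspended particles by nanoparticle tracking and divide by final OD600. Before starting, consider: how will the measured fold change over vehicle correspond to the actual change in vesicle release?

Nanoparticle tracking counts objects that scatter enough light to be followed, whatever their composition. The question is therefore what else could pass the filter, pellet and differ between treated and vehicle cultures if no extra vesicles were released.

Lysis is one candidate, since membrane fragments reseal into particles of similar size. A few percent of cells lysing could contribute without visibly changing OD600, so density alone cannot exclude it. However, the compound would have to cause that lysis over and above vehicle. A dose of 20 µM is within the range of PQS that wild-type cultures produce themselves, and the exposure is short and in rich medium. Substantial extra lysis is unlikely for PQS. The analogs are less certain, and one that depresses growth would merit a check for a cytoplasmic marker in the supernatant.

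The compounds could also form particles, because PQS is poorly soluble. The dose is roughly 5 µg/mL, enough to matter if much of it persisted as colloids of vesicle size. In a dense culture, though, these hydrophobic molecules have abundant membrane to partition into, while coarse precipitate is removed by the spin and filter. Colloids are thus unlikely to dominate. Compound in cell-free LB would provide a conservative check on any surprising hit.

Finally, LB contributes particles of its own, which pull ratios toward one. If background made up a fifth of the vehicle count, a true threefold rise would read as 2.6-fold. The medium blank measures this contribution and allows its removal.

The measured fold change should therefore track the actual change in vesicle release reasonably well, with inactive compounds near one and inducers above it. Subtract the processed blank before dividing by OD600. Losses during filtration and pelleting should largely cancel, so the ratio is a fair measure of net vesicle accumulation over four hours, within the size range the instrument detects.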